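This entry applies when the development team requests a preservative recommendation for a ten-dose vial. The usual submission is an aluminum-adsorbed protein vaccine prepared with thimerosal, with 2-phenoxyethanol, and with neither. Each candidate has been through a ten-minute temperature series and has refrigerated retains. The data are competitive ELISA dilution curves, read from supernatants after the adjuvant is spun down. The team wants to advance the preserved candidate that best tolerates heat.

Soluble preservative reaches the coated plate, and thimerosal can reduce peak signal and change the slope there without any heating. Weak signal implies abundant antigen, so a preservative-free calibrator could promote the wrong candidate.

1. Assay each candidate beside its own unstressed 4 °C retain at identical dilutions, so that both carry equal interference.
2. Fit each retain with a free four-parameter logistic curve. Impose its plateaus and slope only on that candidate's heated samples, because shapes may differ between candidates.
3. Compute percent remaining from the midpoints as 100 × retain EC50/heated EC50, which isolates the loss caused by heat.
4. Require matching shapes, 80–120% recovery of known dilutions and relative standard deviations within 20%, since poor fits cannot support a ranking.
5. Interpolate the temperature leaving 50%, and rank candidates within one run, because this value drifts a few degrees between days.
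6. Review the unpreserved arm and antigen-free placebos before recommending, because matched retains hide immediate preservative damage.

Support for this procedure is limited to brief heating on aluminum phosphate, so confirm the choice in real storage.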